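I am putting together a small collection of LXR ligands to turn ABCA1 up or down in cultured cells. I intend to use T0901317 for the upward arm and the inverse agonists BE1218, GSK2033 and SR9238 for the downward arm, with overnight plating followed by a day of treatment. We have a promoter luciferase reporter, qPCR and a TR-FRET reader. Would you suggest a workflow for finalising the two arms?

Let the response in your own culture decide the arms. Those three sulfones are close relatives with one published label, but in CCF-STTG1 astrocytoma cells in charcoal-stripped serum, BE1218 is a partial activator of the ABCA1 reporter and the other two are suppressors. Your downward arm could contain a compound that pushes upward.

First, titrate every ligand in the cells and medium you will use. Express each signal as 100 × (compound − vehicle)/(T0901317 maximum − vehicle). A curve that levels off between 0 and 100 belongs to a partial agonist, and one that falls below zero belongs to a suppressor.

Second, back this up with SRC1 coactivator recruitment to both isoforms by TR-FRET. Recruitment to LXRβ may be what determines direction, but that is unproven, so give the cells priority. Challenge non-recruiters with 3 µM 24-hydroxycholesterol at LXRβ to detect antagonism.

Finally, measure endogenous ABCA1 mRNA and viability after 24 hours in triplicate wells of vehicle, T0901317 and each working concentration. Once T0901317 induces and viability holds, put ligands that raise the mRNA in one arm and those that lower it in the other.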